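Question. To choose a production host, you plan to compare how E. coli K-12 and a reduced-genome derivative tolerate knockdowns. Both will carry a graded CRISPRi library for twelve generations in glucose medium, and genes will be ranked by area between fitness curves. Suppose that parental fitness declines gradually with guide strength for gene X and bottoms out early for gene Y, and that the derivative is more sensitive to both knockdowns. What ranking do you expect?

Model answer. The score merges a whole range of conditions, although a difference may occupy only a few. Wherever that happens, the unaffected portion drags the result toward zero. For example, a regulator can block Rho signalling at a cell's bottom membrane and still seem inactive in a whole-cell extract, which includes active Rho from everywhere else.

Gene X should rank well, because its curves separate over many strengths. For Y, both strains are fully depleted by all but the weakest guides. A gap of 0.3 over a tenth of the range averages just 0.03. Y will probably rank low, wrongly suggesting that genome reduction has left this vulnerability unchanged.

To detect such genes, keep flat, heavily depleted curves and fit them without forcing them through the origin. For every gene, subtract the parent's fitted fitness at zero predicted strength from the derivative's. Y should give a negative value, unless even its weakest guides saturate, in which case an earlier timepoint is needed. Obtain 95% intervals for this difference and for area, and report every gene for which either excludes zero.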